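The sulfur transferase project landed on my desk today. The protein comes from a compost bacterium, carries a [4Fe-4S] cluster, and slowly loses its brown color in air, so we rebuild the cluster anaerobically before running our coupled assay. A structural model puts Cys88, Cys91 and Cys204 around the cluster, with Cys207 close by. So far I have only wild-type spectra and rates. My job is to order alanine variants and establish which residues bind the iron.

I should order the three singles, the three doubles and the triple together, and scan each protein both before and after rebuilding its cluster. Rebuilt singles alone could mislead me. A site missing one ligand can regain almost normal absorbance and roughly two-thirds of its activity, probably because plentiful iron and sulfide compensate for weak binding.

My most telling spectrum for each single will therefore be the one taken straight off the column, with time in air held equal. Relative occupancy is approximately (variant A410/A280) / (wild-type A410/A280). Then I'll reconstitute everything alike, desalt, and rescan at matched concentrations.

Assays will start at equal loading, with enough replicates to see a 30% drop. I'll vary enzyme and time in case the coupling compresses differences. Deepening losses from single to double to triple would support the assignment, provided the proteins stay folded. The reconstituted triple will estimate nonspecific absorbance.

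I'll also replace Cys207 alone and with Cys204, since a sharp extra loss would suggest it stands in. Evidence for such tolerance is thin, so my singles may yet prove inactive.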